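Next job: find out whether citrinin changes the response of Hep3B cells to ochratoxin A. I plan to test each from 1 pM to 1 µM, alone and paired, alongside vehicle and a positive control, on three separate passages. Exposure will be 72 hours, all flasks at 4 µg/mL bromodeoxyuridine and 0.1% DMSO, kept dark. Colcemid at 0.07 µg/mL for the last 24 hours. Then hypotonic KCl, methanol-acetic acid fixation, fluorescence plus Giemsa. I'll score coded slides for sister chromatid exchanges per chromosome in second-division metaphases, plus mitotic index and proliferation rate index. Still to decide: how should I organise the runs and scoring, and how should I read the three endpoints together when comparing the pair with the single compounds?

Your exchange score comes only from cells that replicated twice in bromodeoxyuridine and reached mitosis, so a treatment that delays damaged cells can hide its own effect. With a Hep3B cycle of roughly 25 to 40 hours, collecting between 48 and 72 hours should supply second divisions. Serious selection would require a marked shift towards first divisions, which your proliferation index will reveal and which is unlikely over most of this dose range.

The long colcemid exposure makes mitotic index a measure of accumulated arrivals, less cells that die or slip out, and it will overcondense some chromosomes. Recent arrivals should remain scorable, and all flasks share the treatment, so comparisons should hold. Harvest floating cells too, and record the unscorable fraction.

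DMSO could in principle shift exchanges or growth, but 0.1% is well below the usual troublesome range and is matched throughout. Like the exchanges caused by bromodeoxyuridine itself, any small effect belongs to the vehicle baseline.

I would go ahead, treating each passage as a complete block containing vehicle, positive control, each pair and its matching single doses, with one serum lot and a common harvest. Per coded culture, score about 25 to 50 second divisions for exchanges, 1,000 to 2,000 cells for mitotic index, and 100 to 200 metaphases for proliferation index, calculated as (M1 + 2M2 + 3M3)/total, with later divisions counted in M3. If there is no interaction, the pair's excess exchanges over vehicle should roughly equal the two single excesses summed, while the relative mitotic indices should roughly multiply. Test departures with passage as the replicate. Extra exchanges with steady indices support enhanced genotoxicity, whereas falling indices with unchanged exchanges indicate cytostasis or toxicity. Fewer exchanges than expected suggest antagonism only if both indices hold up; otherwise, judge from lower doses.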